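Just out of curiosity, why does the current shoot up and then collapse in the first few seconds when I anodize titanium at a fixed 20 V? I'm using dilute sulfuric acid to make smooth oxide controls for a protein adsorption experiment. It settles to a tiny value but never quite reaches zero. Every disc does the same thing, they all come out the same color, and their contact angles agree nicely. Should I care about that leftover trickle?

No, that trickle is normal, and matching colors and contact angles suggest you have nicely reproducible controls. You're watching the oxide limit its own growth:

1. At switch-on, only a few nanometers of native oxide separate metal from electrolyte. The enormous electric field drives ions through it, and the current surges, often up to the supply's limit. Charging the surface capacitance adds briefly to the spike.

2. As the film thickens, the same 20 V is spread over a greater distance. Ion transport depends exponentially on the field, so the current collapses, leaving a film roughly 40 to 50 nm thick.

3. The oxide is never a perfect insulator. Some electrons leak through and generate a little oxygen, while slow growth and replacement of oxide dissolved by the acid account for the rest.

Keep the hold time and temperature the same for every disc, since the film continues to change slowly. It's also worth noting the final current as a free quality check, because an unusually high value often means the clip is touching the acid.

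For the protein work, rinse thoroughly and use the discs at a consistent age, as titanium oxide picks up airborne hydrocarbons and becomes less wettable in storage.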